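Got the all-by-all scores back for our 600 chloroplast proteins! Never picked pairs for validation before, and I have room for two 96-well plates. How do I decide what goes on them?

Fill them mostly with high-scoring new pairs, plus enough controls to interpret the results. Before ranking, set aside any self-pairs (the matrix diagonal). Homodimers are common and some predictors favour them, so they can crowd the top and confirm without revealing new partners. Assuming duplicate wells, you have 96 slots, which I'd divide like this:

- Use 60 for top new predictions, with at most three per protein so sticky hubs don't dominate.
- Spread 12 across middling scores to see where confirmation drops off.
- Give 10 to known direct interactions and 10 to random pairs, all between different proteins, which estimate sensitivity and background.
- Keep four for empty-vector and assay controls.

Favour pairs that can physically meet, so skip stroma with lumen, and avoid multipass membrane proteins unless your assay suits them. Remove transit peptides for yeast or bacterial assays, but keep them in plants.

Put one replicate on each plate in shuffled positions. Expect even many known pairs to fail, and retest hits with the tags swapped.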